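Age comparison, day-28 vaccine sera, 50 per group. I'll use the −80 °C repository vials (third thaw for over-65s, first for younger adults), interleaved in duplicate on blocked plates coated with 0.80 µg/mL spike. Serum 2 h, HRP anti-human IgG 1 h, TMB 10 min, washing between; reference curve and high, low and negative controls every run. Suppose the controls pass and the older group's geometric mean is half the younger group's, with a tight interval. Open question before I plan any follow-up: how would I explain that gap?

Let's follow the serum from the freezer, because thaw count tracks age exactly and the plate controls can't see that. Freezing concentrates salts, shifts pH and creates ice surfaces, all of which can aggregate protein. But we would need two extra cycles to destroy half the binding activity, or about 30% per cycle. IgG in whole serum is well protected by albumin and other proteins, and it ordinarily tolerates several cycles with changes of a few percent at most. The vial wall can adsorb only a trivial share of such concentrated protein, and any evaporation during earlier openings would raise the older group's values. We mix the thawed vials as usual, and handling falls far short of explaining a twofold gap.

Now we move to the plate. The plastic may distort some spike epitopes, and the blocker may attract a little background antibody, but both groups meet the same surface. A 0.80 µg/mL coat has finite capacity, so strong sera could saturate it, though that would compress the gap, and we read dilutions within the reference curve. The conjugate, TMB and timing are shared, and interleaving spreads any drift evenly.

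The two-hour incubation and washes do favour antibodies that bind tightly, so lower avidity in older people could contribute to a lower reading. That would itself be a biological difference in spike binding, and it only means that we should report binding units instead of an absolute antibody mass.

So we'd read the gap as real: the over-65s have about half the spike-binding IgG at day 28. Assuming comparable vaccine schedules and prior infection, the likeliest explanation is immune ageing, with fewer naive B and T cells, weaker follicular helper support and less productive germinal centres. This ELISA doesn't establish which mechanism matters, so we'd aim the follow-up at neutralisation, avidity, later time points and cellular responses. The extra thaws belong in the methods, but they don't warrant repeating the comparison.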